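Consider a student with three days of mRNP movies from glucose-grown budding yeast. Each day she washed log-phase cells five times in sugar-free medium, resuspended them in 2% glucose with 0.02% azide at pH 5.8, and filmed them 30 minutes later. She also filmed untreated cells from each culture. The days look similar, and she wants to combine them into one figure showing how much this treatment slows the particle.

Each day's value comes from dividing the mean square displacement slope of treated cells by that of untreated cells. Combining such values goes wrong when some cultures get azide directly and others after a sugar-free wash, because direct addition slows particles much more, possibly through stronger acidification. Here, every culture went through the same wash, medium and wait, so the days are ordinary replicates. She should calculate 1 − K(treated)/K(untreated) from each day's slopes, plot the three values with their mean and spread, and describe the treatment in the legend.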